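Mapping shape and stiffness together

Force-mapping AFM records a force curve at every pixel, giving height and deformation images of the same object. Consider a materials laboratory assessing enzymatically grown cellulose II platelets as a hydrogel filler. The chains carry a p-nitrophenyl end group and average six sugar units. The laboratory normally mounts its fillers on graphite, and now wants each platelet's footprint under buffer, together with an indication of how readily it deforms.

Mount these platelets on bare, freshly cleaved mica. Collecting force curves does not remove the influence of the support. On graphite the material presents as compliant, circular patches that are hard to track, and a map could wrongly condemn the filler as soft. On mica it presents as rigid sheets. Checking thickness will not separate the two, since either comes out at around 4 nm.

Cover 1 cm² with 60 µL of a 4 mg/mL dispersion in water, and allow 16 hours for it to dry under room conditions. Wash with deionised water, remove the remaining drops, and confine 220 µL of sodium acetate (50 mM, pH 5.0) within a set hydrophobic rim.

The supporting evidence is sparse and comes from tapping mode, so first locate single sheets by gentle tapping. Map them at low force, then image them again to verify that nothing has moved. Exclude stacks, and do not infer stiffness from phase alone, because adhesion contributes to it. Label all values as belonging to dried, rehydrated platelets on mica.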